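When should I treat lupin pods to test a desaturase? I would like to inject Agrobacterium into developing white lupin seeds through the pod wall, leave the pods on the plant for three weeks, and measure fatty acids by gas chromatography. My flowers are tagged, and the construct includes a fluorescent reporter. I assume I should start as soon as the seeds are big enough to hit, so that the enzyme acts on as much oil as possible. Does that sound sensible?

Choose the age by how many expressing seeds reach harvest. The earliest seeds you can hit may not survive the injection. In castor, treatment at 20–30 days after pollination leaves virtually nothing three weeks later. The workable age is about 40 days, at peak oil synthesis, and even dilute bacteria and a vent hole leave losses of half or a little more.

Those dates cannot simply be transferred to lupin, which develops differently and stores its oil in the embryo. You need your own pilot.

1. Sample untreated pods to find when oil rises fastest.
2. Inject separate groups before, during and after that stage, using a volume suited to the seed. Leave some pods untouched to show natural shedding.
3. Count living, fluorescent seeds after the entire three weeks, because early counts miss later deaths.
4. Take the youngest age that yields enough, and divide your required sample by (fraction surviving × fraction of survivors expressing).

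In the main experiment, compare both fatty acids and abortion with empty-vector seeds injected at that same age.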